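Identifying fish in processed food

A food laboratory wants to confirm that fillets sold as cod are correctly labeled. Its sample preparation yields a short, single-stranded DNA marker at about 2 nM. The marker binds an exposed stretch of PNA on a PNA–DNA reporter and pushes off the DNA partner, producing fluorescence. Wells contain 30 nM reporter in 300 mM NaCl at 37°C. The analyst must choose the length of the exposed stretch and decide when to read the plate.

Most analysts would first borrow the all-DNA recipe of a six-base toehold and a rate constant near 10⁶ M⁻¹s⁻¹, reasoning that tightly binding PNA can only help. This overestimates speed roughly tenfold or more, so an early reading could make real cod look negative. The likely explanation is that the marker must break strong PNA–DNA pairs to advance, while warmth weakens its hold on the toehold.

Expose ten PNA bases instead. There is no plateau at six, and each base omitted costs up to about twofold in rate. Even ten bases bring k only toward 10⁵ M⁻¹s⁻¹, and gains beyond that length are uncertain.

Next, estimate the time to 90% signal as 2.3/(kR), where R is the concentration of excess reporter. At 30 nM, this is 13 minutes optimistically and 43 minutes for k = 3 × 10⁴ M⁻¹s⁻¹. More reporter shortens the wait but raises background.

Because sequence and label placement can shift these estimates, follow pure marker every 30 seconds for at least an hour, verify its endpoint separately, and set the routine reading time from that trace.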